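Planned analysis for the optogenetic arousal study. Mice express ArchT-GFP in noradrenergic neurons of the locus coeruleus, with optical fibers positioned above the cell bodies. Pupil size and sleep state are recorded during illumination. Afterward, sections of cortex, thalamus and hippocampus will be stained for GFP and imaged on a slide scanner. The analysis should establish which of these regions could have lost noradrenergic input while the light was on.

Axonal signal in these sections arises when the opsin, with GFP attached, travels along the axon and accumulates enough to be detected. Light at the cell body can suppress firing whether or not that happens. A poorly stained region may thus have lost input, and antibody amplification cannot guarantee that its axons will appear.

We will therefore map outputs with a separate cell-filling protein. An anatomy group will receive the usual opsin injection together with unfused tdTomato under the same genetic control. We will confirm that both labels occupy the same cell bodies, amplify each with a distinct antibody, and compare their territories in the same sections, holding each channel's settings constant. We do not know whether this construct underlabels these axons, and this comparison will be our check.

All regions innervated by tdTomato axons will count as potentially affected, including those with little GFP. A regional preference will be reported only where both labels support it. We will describe a region as spared only after measuring norepinephrine release there with the light on and off.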